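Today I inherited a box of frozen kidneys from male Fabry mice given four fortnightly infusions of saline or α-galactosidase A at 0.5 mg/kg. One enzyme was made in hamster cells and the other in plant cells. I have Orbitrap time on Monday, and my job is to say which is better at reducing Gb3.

Ordinarily I would compare total Gb3, but mouse kidney holds hydroxylated forms that scarcely fall with enzyme treatment, and including them would shrink any relative difference. I will therefore acquire Gb3 with zero, one and two extra ceramide hydroxyls, normalize to internal standard and protein, and total each class within each mouse. The enzymes get ranked on the non-hydroxylated sum, using their geometric mean ratio and its confidence interval. I will show each hydroxylated class separately as a percentage of saline, because whatever remains there is still storage.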